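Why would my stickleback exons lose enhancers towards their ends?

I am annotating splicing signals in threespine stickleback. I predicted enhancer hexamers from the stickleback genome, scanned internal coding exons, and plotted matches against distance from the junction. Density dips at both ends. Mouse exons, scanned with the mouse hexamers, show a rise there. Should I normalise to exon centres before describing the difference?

Normalising cannot rescue a list that recognises the wrong sequences, so check your hexamers first. A prediction can favour amino acids that its own species avoids near junctions, as the mostly C-rich zebrafish RESCUE-ESE list does.

Separate the hexamers shared with mouse from the rest, and compare both groups' base composition with coding sequence. Many verified enhancers are A-rich and C-poor.

Next, get a reference that needs no motifs. Trim exons to whole codons, halve them, and regress each amino acid's frequency on distance over codons 2 to 34 at each end. Split leucine, arginine and serine into twofold and fourfold blocks. Count each group's codons in all hexamer frames, and calculate (observed − expected) / standard deviation against random sets drawn at genomic codon frequencies. These scores should rank-correlate negatively with the slopes.

If stickleback and mouse slopes agree, but your list has odd composition and a positive correlation, rescan both species with the shared set and the human list, testing each the same way first. These substitutes are unproven in fish, so distrust any difference that changes with the list.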